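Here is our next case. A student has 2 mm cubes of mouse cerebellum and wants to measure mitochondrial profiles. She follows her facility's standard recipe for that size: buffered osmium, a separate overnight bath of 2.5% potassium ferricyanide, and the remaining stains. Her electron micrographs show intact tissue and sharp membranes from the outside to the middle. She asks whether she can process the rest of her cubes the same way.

Contrast depends on the metal that stays in the tissue, and a later bath can take some away. Ferrocyanide can do that, working inward from the surface, which is why its duration in thick blocks needs validating separately. But read her reagent again. She uses ferricyanide, the oxidised form, which is not known to cause that loss. Its contrast benefit is less well established, but her own images already show what she needs at every depth. So tell her yes. She should keep the overnight bath, finish the batch and measure her mitochondria.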